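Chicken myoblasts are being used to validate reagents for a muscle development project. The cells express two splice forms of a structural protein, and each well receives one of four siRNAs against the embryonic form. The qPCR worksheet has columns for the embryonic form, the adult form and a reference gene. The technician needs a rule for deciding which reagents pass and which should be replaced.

Pass an siRNA when the embryonic form falls both against control and relative to the adult form, and measure both for every reagent. Requiring the adult form to stay at 100% would discard useful siRNAs. Unmatched isoforms often move reproducibly, up with one siRNA and down with another, usually by less than the target.

To score a reagent, calculate embryonic level T and adult level S as 2^(−ΔΔCt) against a non-targeting control, then record T/S. Both T and T/S should be clearly below 1.

If the adult form moves, compare three independent transfections with the variation between independent controls. A recurring shift beyond that variation is real and belongs on the reagent's record.

If both forms fall about equally, classify the reagent as a whole-gene knockdown.

If you doubt the primers, assay a shared exon. It should read near fT + (1 − f)S, where f is the embryonic form's starting fraction.

This guidance rests on a few genes in mammalian cells, so let these repeats establish what happens in chicken.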